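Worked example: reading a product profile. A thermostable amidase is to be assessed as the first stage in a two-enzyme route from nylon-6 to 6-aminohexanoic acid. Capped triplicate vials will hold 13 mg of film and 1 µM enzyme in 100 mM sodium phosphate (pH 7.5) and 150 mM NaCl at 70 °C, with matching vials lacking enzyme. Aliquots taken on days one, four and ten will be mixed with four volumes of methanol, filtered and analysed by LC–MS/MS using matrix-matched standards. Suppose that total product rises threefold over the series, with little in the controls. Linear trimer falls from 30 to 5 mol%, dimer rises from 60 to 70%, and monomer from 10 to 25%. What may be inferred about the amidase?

The amidase releases soluble products from the film and cleaves the trimer to dimer and monomer, but it acts slowly, if at all, on the dimer. It therefore needs a dimer hydrolase as its partner.

To see why, convert the percentages to amounts. If total product rises from 100 to 300 molar units, trimer falls from 30 to 15, dimer rises from 60 to 210, and monomer rises from 10 to 75. Trimer is being consumed, since dilution by newer products could not lower its absolute amount. Each cleavage gives one dimer and one monomer, so the extra monomer need not come from dimer.

Could ten days in hot buffer have cleaved the trimer unaided? The controls contain too little oligomer to tell us, but unactivated amides near neutral pH have half-lives of years or longer, even at 70 °C. That is far too slow to remove half the trimer in nine days. The shift is enzymatic, and the second stage will receive mainly dimer.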